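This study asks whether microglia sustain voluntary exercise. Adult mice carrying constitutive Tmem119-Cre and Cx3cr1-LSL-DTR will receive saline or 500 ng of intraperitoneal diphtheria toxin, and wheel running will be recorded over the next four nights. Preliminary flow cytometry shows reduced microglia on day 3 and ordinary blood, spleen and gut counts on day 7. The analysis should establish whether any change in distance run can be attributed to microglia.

That attribution requires knowing what else the injection removes. Both driver genes are active in adult lung interstitial macrophages, which are eliminated by approximately a tenth of the planned dose. Comparing saline with 500 ng therefore changes lung and brain together.

Before testing behavior, we will survey both genes throughout the body and sample lung plus any other site of coexpression. Mice will receive 0, 50, 150 or 500 ng, with brain and peripheral harvests on days 1, 3, 4 and 7. The first harvest is essential because lung numbers can normalize within a week. We will obtain absolute counts of CD11b-positive, F4/80-positive, CD64-positive interstitial macrophages after excluding CD11c-high alveolar cells.

Unless some dose affects microglia alone, the running experiment will gain a low-dose arm, verified to deplete lung cells while leaving microglia intact throughout recording. Toxin-treated littermates lacking the receptor will also run.

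Altered running in the low-dose arm would argue against microglial loss as the sole cause. A change confined to 500 ng would fit a microglial role, although other high-dose effects, including lung monocyte loss, would remain possible. Whether losing lung macrophages affects running is not established.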